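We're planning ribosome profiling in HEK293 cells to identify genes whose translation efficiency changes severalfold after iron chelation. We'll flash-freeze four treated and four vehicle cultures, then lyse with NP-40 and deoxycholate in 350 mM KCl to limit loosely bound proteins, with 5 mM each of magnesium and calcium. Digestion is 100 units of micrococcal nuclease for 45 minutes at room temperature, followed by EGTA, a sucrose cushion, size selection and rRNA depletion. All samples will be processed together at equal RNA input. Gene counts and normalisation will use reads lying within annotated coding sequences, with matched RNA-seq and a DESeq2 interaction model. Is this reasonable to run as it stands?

What connects translation to these counts? Ribosomes must stay on their messages, protect fragments, pellet through the cushion and be counted comparably in both groups.

Would 350 mM KCl strip them off? High salt splits vacant ribosomes, but elongating ones are much more stable, especially with magnesium present. It may disturb initiation complexes. Does that matter here? I think very little, because only coding sequence reads are counted.

Could ribosomes run off without cycloheximide? Freezing stops them, and a dilute, salty lysate supports elongation poorly. Small shifts would barely change whole-gene totals.

Will the nuclease work in that salt? It will probably be slower, although it has the calcium it needs. I would expect longer, more ragged footprints. Micrococcal nuclease also prefers to cut near A and U. Both effects would hurt codon-level work. But here each gene is compared with itself, at equal RNA input, in samples digested together. Those biases should mostly cancel, and a gross digestion failure would show at size selection.

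Does chelation create a bias of its own? It makes iron regulatory proteins bind RNA, which could protect fragments. Their classic sites are in untranslated regions, so the cushion and the counting rule should remove that signal. Could leftover chelator starve the enzyme? Carryover should be tiny beside 5 mM calcium.

What if translation falls globally? DESeq2 normalisation would absorb a uniform drop, so the results describe changes relative to the typical gene. That suits a search for selectively regulated genes. Four cultures per group with matched RNA-seq should be enough for severalfold effects in reasonably expressed genes. Ferritin repression also gives a natural positive control within the data.

I find no likely failure that would mimic or hide changes this large. I am fairly confident the plan is reasonable, and I would run it as it stands.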